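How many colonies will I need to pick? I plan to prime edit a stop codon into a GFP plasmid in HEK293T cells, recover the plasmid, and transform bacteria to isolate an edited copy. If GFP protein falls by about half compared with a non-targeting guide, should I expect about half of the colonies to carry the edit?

Sequence the recovered pool before deciding, because you may get fewer than half. Protein loss can exceed sequenced editing. One possible reason is background: a targeted nickase without reverse transcriptase gives modestly less reporter than a non-targeted editor. Another is that the pool includes plasmids that were never expressed or edited. To credit the GFP drop to editing, you would also need editor and nickase, each with targeting and non-targeting pegRNAs. Get more than 50,000 amplicon reads, divide indel-free edited reads by all mapped reads, and plan your picking from that fraction.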